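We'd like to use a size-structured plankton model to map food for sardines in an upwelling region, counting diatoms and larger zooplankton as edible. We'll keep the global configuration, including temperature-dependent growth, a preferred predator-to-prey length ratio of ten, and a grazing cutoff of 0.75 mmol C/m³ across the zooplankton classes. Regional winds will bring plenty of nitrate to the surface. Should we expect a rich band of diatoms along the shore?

Your map depends on who gets that nitrate, and your configuration grants very different competitors an identical reprieve from being eaten. A uniform protection can have a lopsided result, because whoever already captures resources best is no longer held down by its enemies.

Here the likely beneficiaries are the cyanobacteria. Their small grazers quit at the same food level as the largest zooplankton, which probably leaves too many tiny cells drawing down nutrients. You could therefore get a convincingly green coast made mostly of cells that you count as inedible, and rate good sardine habitat as poor.

So don't count on the band. With a common cutoff, diatoms can be the least abundant group despite upwelling, and moving that cutoff between 0.25 and 1 is unlikely to help. They can dominate inshore when the cutoff grows with the grazer, although this rests on a single regional model.

Before mapping, assign each grazer a threshold of 0.012·V^0.27 mmol C/m³, where V is its volume in µm³. Subtract that from its preference-weighted food, and let it feed only on any positive remainder. Repeat with a coefficient of 0.025, which favours larger plankton, and retain your original as a control. Choose among them using local observations of cross-shore group biomass, seasonal succession and the ratio of zooplankton to phytoplankton carbon.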